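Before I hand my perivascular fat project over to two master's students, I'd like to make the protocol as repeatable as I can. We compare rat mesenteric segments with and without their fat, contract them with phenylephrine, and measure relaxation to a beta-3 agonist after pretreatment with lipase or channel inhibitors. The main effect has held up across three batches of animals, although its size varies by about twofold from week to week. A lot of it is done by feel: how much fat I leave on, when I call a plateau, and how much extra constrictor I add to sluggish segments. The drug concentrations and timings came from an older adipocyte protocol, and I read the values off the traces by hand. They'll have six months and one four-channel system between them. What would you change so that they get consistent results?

I'd standardize precontraction first, because relaxation depends strongly on starting tone and topping up by feel could explain much of your twofold variation. After normalization, titrate phenylephrine in fixed steps to 60 to 70% of each segment's own maximum. Define a plateau as less than 5% change over two minutes, and exclude segments that miss the target at a preset ceiling, such as 10 µM.

Next, fix the fat. Use the same branch order, 2 mm segments and a cuff matched to a reference photograph, then blot and weigh it afterward. Keep bath volume and washes constant, since washing removes released mediators.

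Before handing over, spend two or three weeks checking the inherited conditions. Run a full agonist curve, since high concentrations can hit other adrenoceptors, and check that each inhibitor leaves contraction stable. If your lipase inhibitors include JZL184 or MAFP, micromolar concentrations can relax these arteries by themselves, which extra phenylephrine may hide. Start at 300 nM JZL184 or 30 nM MAFP for 40 minutes, going lower if tone falls. Inhibition may be incomplete, so verify it before trusting a negative result. Thirty minutes is a sensible starting pretreatment for the others. Make single-use aliquots, and hold rat age, sex and feeding state constant.

Use the four channels for fat and no fat, each with vehicle or inhibitor, rotating positions and scheduling regular time controls. Replace hand readings with a script or spreadsheet that averages a fixed window on coded traces.

Have both students reproduce your main effect in three rats each, then run complete experiments on alternate days. At six to eight rats per inhibitor, two inhibitors each is realistic.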